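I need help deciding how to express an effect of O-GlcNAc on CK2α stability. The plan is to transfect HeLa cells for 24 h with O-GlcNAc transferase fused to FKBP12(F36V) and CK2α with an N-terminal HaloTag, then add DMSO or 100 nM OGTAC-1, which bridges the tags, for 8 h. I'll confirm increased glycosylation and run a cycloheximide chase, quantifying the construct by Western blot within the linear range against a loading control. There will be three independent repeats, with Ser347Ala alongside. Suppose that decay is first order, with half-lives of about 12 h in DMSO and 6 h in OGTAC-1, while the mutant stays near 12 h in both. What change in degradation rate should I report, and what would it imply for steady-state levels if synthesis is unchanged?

The obvious reading is a doubling of the degradation rate constant. Since k = ln 2 divided by the half-life, it rises from about 0.058 to 0.116 per hour. Steady-state abundance is synthesis divided by k, so it should halve.

This would not be an O-GlcNAc effect if compound binding or tethering to the transferase itself destabilized CK2α. However, Ser347Ala has the same tag and receives the same treatment, yet stays at 12 h. Together with increased glycosylation, that points to modification at Ser347.

The reading holds. Report a twofold (100%) increase in the degradation rate constant of tagged CK2α, with a confidence interval from the three separately fitted repeats. With unchanged synthesis, this predicts about 50% of the control steady-state level from degradation alone, or roughly 60% if the cells also dilute the protein by dividing daily. The new level takes about a day to approach, so expect roughly 70% after only 8 h.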